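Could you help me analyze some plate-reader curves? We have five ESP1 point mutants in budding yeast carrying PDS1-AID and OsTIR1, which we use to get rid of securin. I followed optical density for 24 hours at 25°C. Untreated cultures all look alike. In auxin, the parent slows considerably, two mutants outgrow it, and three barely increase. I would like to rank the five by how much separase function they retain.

Hold off on ranking, because your fastest growers may have the weakest separase. Securin both activates and inhibits separase. A degron can leave a remnant that probably still activates the enzyme but cannot restrain it, so treating these cultures as nulls could invert your list.

1. Transform the parent with centromeric wild-type ESP1 or empty vector.
2. Run independent transformants in selective medium at 25°C, with and without 500 µM indole-3-acetic acid. Adjust the dose until the vector control grows slowly but measurably.
3. Fit the exponential-phase slope of ln(blank-corrected OD) against time. Divide each treated slope by its untreated counterpart.
4. Let the plasmid comparison set the direction. If extra ESP1 lowers the ratio, excess separase limits growth. If it raises the ratio, that interpretation fails, and if nothing changes, the assay remains uncalibrated.
5. Measure the mutants and parent under matching conditions.

Provided extra ESP1 is harmful, your two fast mutants are probably less active and the three slow ones more active. This ranks function in cells and does not measure catalytic rate. Experience is limited to phosphosite alleles in one background, so check the slow mutants for premature spindle elongation.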